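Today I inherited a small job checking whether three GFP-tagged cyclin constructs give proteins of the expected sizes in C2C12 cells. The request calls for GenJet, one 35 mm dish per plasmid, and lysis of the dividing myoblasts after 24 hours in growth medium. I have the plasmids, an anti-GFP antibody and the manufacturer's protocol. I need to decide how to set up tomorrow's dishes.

C2C12 cells need close contact to fuse, so expression in myotubes depends on a healthy monolayer surviving transfection. The manufacturer's suspension procedure impairs that differentiation, perhaps through the stress of detachment and concentrated polymer. If I needed myotubes, I would transfect attached, nearly confluent cells and switch their medium about 3.5 hours later.

These cells, however, will be lysed as dividing myoblasts after one day. Nothing has to fuse, so that concern does not apply. Growing them almost to confluence could even work against me, since crowding encourages them to leave the cell cycle.

I will follow the supplied protocol. I will form the complexes in serum-free medium, trypsinize and pellet the cells, treat them in suspension for the stated time and replate them in warm growth medium. A fourth dish will get no plasmid, to reveal background bands. At 24 hours I will check attachment and fluorescence, lyse the cells and load equal amounts of protein. Each band should run about 27 kDa above the untagged cyclin.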